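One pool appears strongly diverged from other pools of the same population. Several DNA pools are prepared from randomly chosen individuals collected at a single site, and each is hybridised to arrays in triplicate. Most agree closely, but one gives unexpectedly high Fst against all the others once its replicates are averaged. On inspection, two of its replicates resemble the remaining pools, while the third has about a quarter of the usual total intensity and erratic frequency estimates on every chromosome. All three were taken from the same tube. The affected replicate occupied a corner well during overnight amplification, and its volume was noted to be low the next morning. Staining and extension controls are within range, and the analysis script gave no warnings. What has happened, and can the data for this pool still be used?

The third replicate almost certainly failed because its corner well evaporated during amplification, probably through a poor seal. Weak signal gave noisy frequencies, which inflated Fst after averaging. The two good replicates from the same tube show that the pool is sound and usable. Staining and extension controls are independent of sample DNA, so they would still pass.

1. Exclude the replicate on its low intensity and recorded volume loss, and document that reason.
2. Repeat any normalisation shared across arrays, average the two good replicates and recalculate Fst. It should fall within the range of the other pools.
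3. Allow for having two replicates, which makes the array error variance of the mean about 1.5 times as large. Rerun from the original tube only if you need equal precision or the remaining pair agree poorly.
4. Check the other edge wells for milder losses, and make the script flag low intensity and poor replicate correlation before averaging.

Next time, check the seal at the corners and scatter each pool's replicates across the plate.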